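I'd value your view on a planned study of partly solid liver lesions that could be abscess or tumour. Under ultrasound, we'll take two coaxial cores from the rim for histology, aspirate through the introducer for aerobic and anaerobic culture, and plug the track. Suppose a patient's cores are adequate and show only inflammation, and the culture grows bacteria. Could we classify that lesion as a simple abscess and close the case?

You could conclude that it's infected. The claim that it contains no tumour, however, would rest on one sample, while a second from the same lesion goes unread. A sample can be technically adequate and still lack the thing you're seeking, and another method, even a generally inferior one, may succeed on just that occasion.

Your cores are the sole test for malignancy, and growing bacteria says little about it, since tumours can become infected. Any error would therefore run towards too many simple abscesses, with cancers discharged among them.

In the lung, aspirate processed as a cell block detects fewer cancers than cores, but includes some whose cores were read as benign. The pair misses about half as many as cores alone. This is unexplained and rests on retrospective work, so the liver needs its own check.

Before plugging the track, draw your aspirate as planned. Send sterile portions for culture, and place what's left in formalin for a cell block in every patient. Record the two pathology results separately, accepting malignancy in either. Leave negative cases open until resolution on follow-up or further tissue settles them. If the benefit carries over, some confirmed cancers should appear in the cell block alone.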